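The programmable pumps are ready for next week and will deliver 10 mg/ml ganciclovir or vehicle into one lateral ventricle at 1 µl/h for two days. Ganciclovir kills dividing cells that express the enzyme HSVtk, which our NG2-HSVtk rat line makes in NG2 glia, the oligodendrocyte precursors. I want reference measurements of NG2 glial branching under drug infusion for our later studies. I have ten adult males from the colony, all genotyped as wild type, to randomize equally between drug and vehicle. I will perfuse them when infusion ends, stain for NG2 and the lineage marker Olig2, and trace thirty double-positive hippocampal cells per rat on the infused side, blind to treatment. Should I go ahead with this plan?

Our measurements will be traced processes of NG2-positive, Olig2-positive cells, which we want to represent branching under ganciclovir infusion. The first thing to settle is whether wild-type rats can supply that reference. They lack HSVtk, so they will phosphorylate the drug poorly and we expect no targeted ablation. That suits the purpose, because later work in transgenic animals needs a baseline for what drug and infusion do without the enzyme. We also need not assume that ganciclovir is inert, since the vehicle group tests that.

Could the solution itself injure the tissue? At 10 mg/ml and 1 µl/h, we deliver 10 µg an hour, or 0.48 mg in 48 µl overall. A rat makes well over 100 µl of cerebrospinal fluid an hour, so the added volume is below one percent of turnover. Ganciclovir at this concentration is usually an alkaline sodium salt solution, but roughly 40 nanomoles an hour meets a few thousand nanomoles of bicarbonate. A pH disturbance reaching far beyond the cannula tip is therefore unlikely.

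NG2 glia do change shape near wounds, and we are sampling the cannulated side. Both groups receive the same surgery and infusion, however, so that response is shared and properly belongs in a reference for infused animals. Injury can also bring NG2-positive macrophages, and pericytes carry NG2 normally, but neither expresses Olig2. The double stain keeps them out, while blinding protects against choosing cells differently between groups.

Thirty cells per rat should give a stable mean for each animal, leaving five independent values per treatment. With that number, the 95% interval around a group mean spans about 1.2 between-animal standard deviations on either side. That would not exclude a subtle drug effect, but it is reasonable for the descriptive reference we want.

Yes, we should go ahead next week as planned. The animals, control and staining fit the question, and none of these concerns looks likely to undermine the measurements.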